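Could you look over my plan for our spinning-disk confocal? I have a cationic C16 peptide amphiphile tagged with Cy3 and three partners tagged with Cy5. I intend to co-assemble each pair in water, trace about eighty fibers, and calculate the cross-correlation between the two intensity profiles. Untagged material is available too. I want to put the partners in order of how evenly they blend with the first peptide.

Make the opposite conjugates first. When cationic C16 peptide amphiphile fibers are imaged by total internal reflection fluorescence, exchanging Cy3 and Cy5 between monomers changes the correlation's mean and distribution, even at 5 mol% labeling. The effect may be different on your confocal, but you cannot assume that a fixed assignment biases all partners equally.

Image every pair both ways, with several independent preparations handled together. If preparation means differ clearly more between assignments than among repeats, assignment matters.

Get the order itself from untagged monomers, mixed before assembly. Record circular dichroism near 220 nm across compositions at 40 µM total. Clear departure from the composition-weighted sum of the pure signals suggests mixing. Then dilute 4 mM equimolar and pure fibers 100-fold into D2O, confirm that fibers persist, and follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days. The masses must be distinguishable. Kinetics that converge relative to the pure fibers suggest mixing.

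Report that qualitative order, and use the confocal to find shared fibers and large blocks.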